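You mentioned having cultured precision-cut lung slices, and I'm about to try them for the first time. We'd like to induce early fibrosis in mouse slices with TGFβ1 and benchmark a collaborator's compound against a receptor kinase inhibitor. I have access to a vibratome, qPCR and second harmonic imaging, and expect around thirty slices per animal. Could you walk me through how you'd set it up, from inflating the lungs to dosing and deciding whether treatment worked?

I haven't cultured slices myself, but I'd start with 5 ng/ml TGFβ1 for five days, comparing treatments within each mouse.

1. Perfuse through the right ventricle with PBS, cannulate the trachea and slowly instil about 1 ml of 1.5 to 2% low-melting agarose in medium at 37°C. Keep the syringe warm to prevent patchy filling. Tie off and chill for 15 to 20 minutes.

2. Separate the lobes and cut 300 µm slices in cold HBSS. If they tear, try a fresh blade and slower advance.

3. Culture one slice per well in 24-well plates, in 500 µl DMEM/F12 with 0.1% serum, antibiotics and 50 µg/ml ascorbate-2-phosphate to support collagen production. Wash several times and rest overnight.

4. Allocate five slices, balanced by lobe, to each of six groups: vehicle, TGFβ1, TGFβ1 plus 10 µM SB431542, TGFβ1 plus compound at two doses, and the higher dose alone. Try three and ten times its cellular IC50.

5. Pretreat for an hour, match DMSO at 0.1% or less, and renew everything every 48 hours.

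6. Pool three slices per group for Col1a1, Fn1, Acta2 and Serpine1 qPCR, with two stable reference genes. Practise extraction first, because agarose reduces RNA recovery. Use the fourth for ATP viability and fix the fifth for imaging.

7. Collect several second harmonic stacks at fixed settings, avoiding cut surfaces, pleura, large airways and vessels. Existing collagen can swamp early changes, so make qPCR your primary readout and save supernatants for a procollagen I ELISA.

Pilot with two mice, looking for roughly twofold or greater matrix gene induction that SB431542 suppresses. If it is weak, try 10 ng/ml TGFβ1. Then use about six mice, with the animal as your replicate. The compound has worked if it consistently reduces induction while preserving viability. To test treatment of an established response, add it 48 hours after TGFβ1.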